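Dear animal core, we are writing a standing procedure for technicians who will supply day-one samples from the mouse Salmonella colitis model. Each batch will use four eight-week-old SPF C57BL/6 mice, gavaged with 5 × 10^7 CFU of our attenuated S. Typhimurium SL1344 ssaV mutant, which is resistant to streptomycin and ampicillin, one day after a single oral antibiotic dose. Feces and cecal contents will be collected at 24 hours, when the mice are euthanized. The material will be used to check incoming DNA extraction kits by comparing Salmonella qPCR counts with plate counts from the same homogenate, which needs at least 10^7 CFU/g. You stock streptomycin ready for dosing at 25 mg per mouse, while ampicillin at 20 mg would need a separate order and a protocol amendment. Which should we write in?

What you need from the antibiotic is a gut open enough for Salmonella to exceed 10^7 CFU/g at 24 hours, so I am looking for a reason streptomycin might fall short. Residual drug should not hold back your strain, which is resistant, and the same goes for drug carried onto the plates. The 25 mg dose given a day ahead is a normal regimen for SPF C57BL/6 mice, and typical day-one loads are around 10^8 to 10^10 CFU/g, at least tenfold above your requirement.

Could the attenuation use up that margin? Loss of ssaV disables the SPI-2 secretion system, which matters mainly for intracellular growth, systemic spread and later inflammation. Early expansion in the lumen depends on the niche the antibiotic has cleared, and you finish before those later defects should affect your yield.

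Your colony could carry flora that withstand streptomycin and compete with Salmonella, which would be a reason to consider ampicillin. Nothing you describe suggests that, though, and it could not quietly spoil a kit check, because every homogenate is plated and a low load would show in the very first batch.

The remaining question is whether the drug could distort the comparison itself. Since qPCR also counts dead bacteria, an antibiotic that killed much of the population could make a poor extraction look good. Resistance makes that unlikely with either drug, and the ordinary mismatch between genome copies and colonies would remain with ampicillin too. Differences in inflammation or background flora also give no reason to switch, since both measurements come from the same homogenate.

I see nothing that the separate order and amendment would buy you. Write in streptomycin, 25 mg per mouse by mouth, one day before infection. I am highly confident it will serve this purpose.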